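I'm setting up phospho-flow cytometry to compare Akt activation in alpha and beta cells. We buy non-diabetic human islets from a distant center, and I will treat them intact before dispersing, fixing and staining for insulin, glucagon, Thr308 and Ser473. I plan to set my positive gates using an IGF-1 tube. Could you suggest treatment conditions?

Give that tube MSDC-0160 along with 100 ng/mL IGF-1 for 90 minutes at 37°C, titrating the drug at 10, 20 and 50 µM. Purchased islets often have ongoing mTOR/S6K1 feedback that muffles receptor signaling, so IGF-1-only histograms may overlap your unstimulated ones. Quieting mTOR can bring back both phosphosites.

Run vehicle and single-agent tubes too, and take the lowest dose that clearly shifts both signals beyond them. Not every lab sees the same behavior, so verify the shift by blotting undispersed islets before trusting your gates.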